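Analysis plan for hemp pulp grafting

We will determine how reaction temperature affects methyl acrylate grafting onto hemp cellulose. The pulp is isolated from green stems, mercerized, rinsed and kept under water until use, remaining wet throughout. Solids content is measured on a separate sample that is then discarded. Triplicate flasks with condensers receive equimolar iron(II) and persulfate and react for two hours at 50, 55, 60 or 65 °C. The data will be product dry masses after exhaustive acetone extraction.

Cellulose that has been dried after mercerization can graft very poorly unless it is reswollen for about a day, probably because its pores have closed. This pulp is never dried and is already stored in water, so we will proceed without an added soak.

For each flask, we will obtain starting dry mass from solids content and calculate percent grafting as 100 × (extracted dry mass − starting dry mass) / starting dry mass. We will compare the groups by analysis of variance and interpret differences as effects of temperature.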